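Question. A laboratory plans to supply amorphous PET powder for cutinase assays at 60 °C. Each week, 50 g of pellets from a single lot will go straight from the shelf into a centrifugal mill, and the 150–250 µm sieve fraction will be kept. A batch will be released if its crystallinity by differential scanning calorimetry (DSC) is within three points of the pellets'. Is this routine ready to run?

Model answer. Variation in particle size is the obvious concern, but keeping one narrow sieve cut largely deals with it.

The weakness is that a harsh processing step is policed by just one property. A crystallinity test treats everything outside the crystals as alike, although disordered chains may be either free to move or constrained. Processing can shift the balance between them while the total stays put.

Here the mill can convert PET's mobile amorphous fraction (MAF), which cutinase attacks readily, into the more resistant rigid amorphous fraction (RAF), probably by frictional heating. Such a batch would be released, and its poor digestion blamed on the enzyme.

The routine is not ready until release depends on MAF and RAF as well as crystallinity. Pre-freeze the pellets in liquid nitrogen, mill them cold, and save some unground. Dry both at room temperature and scan triplicate 5–10 mg samples from 0 to 300 °C at 10 °C/min, with heat capacity calibrated. On the first heating, measure the height of the glass-transition step, ΔCp, which comes from MAF alone. Then MAF = ΔCp/(0.405 J/(g·K)), and RAF = 1 − crystallinity − MAF. Start with a tolerance of five points for each, refining this unvalidated limit from replicate scatter. Reject any batch whose MAF has fallen and RAF risen beyond measurement uncertainty, even if its crystallinity matches.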